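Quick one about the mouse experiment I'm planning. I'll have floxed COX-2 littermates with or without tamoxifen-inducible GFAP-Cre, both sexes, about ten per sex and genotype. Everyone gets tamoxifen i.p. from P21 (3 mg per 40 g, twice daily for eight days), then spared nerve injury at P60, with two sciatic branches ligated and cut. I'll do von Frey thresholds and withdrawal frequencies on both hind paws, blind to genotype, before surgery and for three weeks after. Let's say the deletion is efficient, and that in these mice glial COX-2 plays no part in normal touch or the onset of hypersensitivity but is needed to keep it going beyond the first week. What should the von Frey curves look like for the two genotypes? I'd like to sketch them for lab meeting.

From the mouse's side, the experiment begins with eight days of handling and injections at about 75 mg/kg per dose, just as puberty approaches. Tamoxifen acts on oestrogen receptors and can slow growth, so it could alter later touch sensitivity or responses to injury. However, dosing ends around P28, leaving about a month for the drug and its metabolites to clear. Any lasting developmental effect is shared by both genotypes. To mimic the deletion, it would have to act selectively in Cre carriers and appear only after the first postoperative week, which is unlikely.

From the glial cell's side, the question is whether it still lacks COX-2 when that matters. Excision is permanent and passes to daughter cells, and any existing enzyme will be long gone by P60. Glia that divide after injury therefore inherit the deletion. Unrecombined cells would have to repopulate the tissue extensively within three weeks to hide the effect, which is unlikely given efficient deletion. Prostaglandins already made are short-lived, so they cannot sustain the later phase.

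The sketch should show overlapping baselines, followed by the same steep fall in threshold on the injured side over the first few days, tested on the lateral, sural territory if that is the spared branch. As rough illustrative values, both might drop from 1 g to 0.1–0.2 g. After about day 7, the Cre-negative curve stays low through day 21, while the Cre-positive curve climbs back towards baseline during weeks two and three, although the exact speed and completeness of recovery are not fixed by the assumptions. Withdrawal frequency is the mirror image, rising in both groups and then falling only in the knockouts. Contralateral paws should stay near baseline in both genotypes, and the same general pattern can be drawn for both sexes.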